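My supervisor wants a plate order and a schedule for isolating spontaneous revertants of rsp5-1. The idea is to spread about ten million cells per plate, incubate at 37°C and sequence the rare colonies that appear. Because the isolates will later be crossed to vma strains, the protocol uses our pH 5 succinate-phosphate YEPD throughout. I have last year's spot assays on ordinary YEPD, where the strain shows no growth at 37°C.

As written, this selection should give me lawns. The pH 5 medium itself lets rsp5-1 grow at 37°C, so last year's spots don't predict the background. Adding a vma deletion would make growth very poor again, but I would then be selecting against a different defect. I will order unbuffered YEPD for the selection and save the buffered plates for the crosses. First I will spot the parent and wild type on both media at 25°C and 37°C, and schedule the large plating once the parent fails on the unbuffered batch at 37°C.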